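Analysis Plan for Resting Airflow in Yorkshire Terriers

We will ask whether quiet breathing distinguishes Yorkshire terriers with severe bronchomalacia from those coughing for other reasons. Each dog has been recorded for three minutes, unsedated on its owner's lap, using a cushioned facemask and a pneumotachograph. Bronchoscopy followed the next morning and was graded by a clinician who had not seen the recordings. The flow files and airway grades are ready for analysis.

A quick reading of flow-volume scooping could label badly affected terriers as normal. Such dogs can empty rapidly and then sustain a faint outflow for most of expiration, which barely registers on a volume axis. Our primary outcomes will therefore use time.

After checking baseline zero, we will select five to ten regular breaths and close each expiration at the next sustained inspiration. Flow-time plots will give the low-flow fraction, (Te − t25)/Te, where Te is expiratory duration and t25 is the time from expiratory onset until flow falls back below 25% of peak. Plots of remaining volume V(t) will give the area percentage, 100 × ∫V(t)dt / (tidal volume × Te).

A median fraction exceeding 0.14, or a median area at or below 31%, will count as positive once review confirms a repeatable tail without leakage or pausing. Loops and the expiratory-to-inspiratory peak flow ratio will be secondary. These thresholds are unproven among coughing dogs, so we will report their sensitivity and specificity against the bronchoscopic grades.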